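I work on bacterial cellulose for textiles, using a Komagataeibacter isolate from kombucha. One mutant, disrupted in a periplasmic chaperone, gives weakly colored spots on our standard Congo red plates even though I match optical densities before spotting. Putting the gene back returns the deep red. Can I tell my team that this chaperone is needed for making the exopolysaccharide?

Hold that announcement. Losing a chaperone can weaken the envelope enough for ordinary Congo red levels to restrict growth. Neither matched densities nor genetic rescue excludes this, although it needs testing in your organism.

Plate serial dilutions of parent and mutant on dyed and undyed agar, and calculate each strain's surviving fraction as dyed titer divided by undyed titer. Also try calcofluor white and trypan blue separately, alongside a cellulose-negative control. Claim reduced production if both stain less despite comparable growth. If only survival drops, report dye sensitivity with no detectable cellulose defect.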